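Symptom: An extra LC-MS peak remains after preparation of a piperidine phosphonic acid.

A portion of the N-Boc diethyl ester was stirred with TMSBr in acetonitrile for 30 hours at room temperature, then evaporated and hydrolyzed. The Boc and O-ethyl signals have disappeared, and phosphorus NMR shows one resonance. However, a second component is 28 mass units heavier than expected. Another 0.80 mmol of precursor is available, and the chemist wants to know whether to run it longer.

Likely cause: With the O-ethyl signals gone, suspect an ethyl group on nitrogen. Ester cleavage produces ethyl bromide, which can attack the deprotected piperidine. This can happen with no added base, because the dry reaction may not be acidic enough to protonate all the amine. Longer stirring may increase the impurity, and extraction is unlikely to remove it.

Confirmation: The monoethyl ester has the same mass, so examine the methylene protons. A signal near 3.9 ppm means unfinished cleavage, while an ethyl signal near 3.2 ppm points to alkylation.

Remedy: Start again from precursor, with 3-mercaptopropyl silica and triethylamine present together throughout. The pair is thought to divert ethyl bromide into a silica-bound thioether. Triethylamine without the thiol could aggravate the fault.

1. Calculate grams of dry silica as substrate mmol × thiol equivalents ÷ loading in mmol/g, using three to four equivalents. For this batch, 0.80 × 4 ÷ 1.28 gives 2.5 g if the loading is 1.28 mmol/g.
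2. Suspend silica and precursor in enough dry acetonitrile to stir freely under nitrogen, with 2.4–3.2 mmol of triethylamine.
3. Introduce about 6.4 mmol of TMSBr dropwise at 0 °C and let the mixture reach room temperature.
4. Stop when LC-MS of quenched samples shows no ester or Boc remaining. If progress halts, replace the TMSBr lost to the silica surface.
5. Filter off the solid, rinse it with acetonitrile and concentrate. Stir the residue for one hour in aqueous methanol. Extract the solid with aqueous methanol as well.
6. Clear triethylammonium by ion exchange or reversed-phase chromatography, and convert to the hydrochloride if needed for solubility.
7. Repeat the mass and proton checks on desalted material, because triethylammonium gives a false N-ethyl reading.

If the fault recurs, raise the thiol charge and cut the reaction time. These proportions have not been optimized, so verify them on a small sample first.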